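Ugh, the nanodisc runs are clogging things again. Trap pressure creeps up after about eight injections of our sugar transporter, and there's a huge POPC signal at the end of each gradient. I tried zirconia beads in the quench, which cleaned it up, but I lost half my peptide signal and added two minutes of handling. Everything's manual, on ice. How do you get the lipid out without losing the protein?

I'd keep the zirconia, but use less and release the transporter with detergent first. Most likely, protein is sticking to spare bead surface or leaving with intact discs.

1. Add DDM to the quench for about 0.02 to 0.1% final, at pH 2.5. Cholate at roughly 25:1 over lipid is an alternative, though it can precipitate in acid.
2. Try a half and a quarter of your current bead amount, keeping the lowest that removes most POPC.
3. If losses persist, prewash the beads with glycine quench buffer and test blocking them with BSA, rinsing well and checking for interfering peptides.
4. Prealiquot beads into chilled spin filters, mix for 30 to 60 seconds, and spin cold for 15 to 30 seconds to save time.

To locate the loss, run undeuterated sample untreated, filtered only, and with beads plus filter. If the filter is responsible, pellet the beads instead. If transporter peptides fall much more than scaffold peptides, suspect aggregation and try more DDM, or urea in place of guanidine.

If recovery stays poor, skip the beads, fit a replaceable guard, and wash the trap with isopropanol-rich solvent between runs, with the pepsin column out of line. Divert the gradient tail to waste either way. Once you settle on a method, use it for every state and control, since it affects back-exchange.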